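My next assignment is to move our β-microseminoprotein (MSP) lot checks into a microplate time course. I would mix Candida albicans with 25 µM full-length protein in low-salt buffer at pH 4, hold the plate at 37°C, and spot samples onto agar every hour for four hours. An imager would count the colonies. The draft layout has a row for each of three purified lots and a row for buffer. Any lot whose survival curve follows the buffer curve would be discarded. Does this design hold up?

I should add a row for each lot with 25 µM EDTA, matching the protein, and one shared row with 25 µM EDTA alone. That fills eight rows, so everything still fits on one plate.

My reason is that purified MSP can look inactive against C. albicans at this pH and yet kill with EDTA. Hourly sampling and automated counting would only describe the misleading negative more precisely. Nor can I call the wells metal-free just because I put no calcium in them.

I will make the main call at four hours, dividing the count for each mixture by the count for EDTA alone. First I need to see that the EDTA curve stays with the buffer curve. If it falls, I will repeat with less chelator. If every curve stays flat, I will verify the plate assay with known active material before checking the lots for damage.

A curve that falls only with the mixture will not tell me which inhibitor, if any, was responsible. It is still enough for me to keep that lot, marked as needing EDTA, for experiments that allow a chelator.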